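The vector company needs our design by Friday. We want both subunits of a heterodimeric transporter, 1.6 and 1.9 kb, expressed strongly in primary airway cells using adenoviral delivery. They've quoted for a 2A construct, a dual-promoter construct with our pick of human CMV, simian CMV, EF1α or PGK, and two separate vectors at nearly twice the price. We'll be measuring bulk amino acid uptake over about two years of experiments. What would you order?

I'd order the 2A construct under human CMV in an E1/E3-deleted Ad5. Every transduced cell makes both subunits in similar amounts, and the roughly 4.5 kb cassette fits comfortably, with no repeated elements to recombine during two years of reamplification.

I'd specify the following for Friday:

1. Use P2A with a short flexible linker, a Kozak sequence at the start and no stop codon after the first subunit.
2. Put first the subunit that tolerates a C-terminal tag, since it keeps about 20 extra residues while the second gains a proline. For an SLC7/SLC3 pair, I'd put the light chain first, which leaves both additions in the cytosol.
3. Request purified virus with an infectious titre, genome sequencing and a replication-competent adenovirus test, plus a matched control vector.
4. Order one lot large enough for the project, in single-use aliquots, and reserve an early-passage seed.

Choose dual promoters if neither subunit tolerates a C-terminal addition. I'd pair human CMV with EF1α and use different polyadenylation signals. PGK is usually weaker. Avoid two CMV promoters in tandem, even one human and one simian, as they are still similar enough to recombine and can delete the upstream subunit within a few passages. Stability may vary by construct, so check the viral sequencing reads for deletions with any pair. Separate vectors are worth the price mainly if you need to vary the ratio, test each subunit alone, swap in mutants or give each subunit its own CMV promoter.

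When the virus arrives, try MOIs of 10, 30 and 100 and assay at 48 to 72 hours. Check 2A separation on a reducing western blot, and measure uptake within its linear range against the control vector. If uptake is poor despite good expression, check surface delivery by biotinylation before switching designs.

If your cells are differentiated at an air-liquid interface, Ad5 enters poorly from the apical side because its receptor is basolateral. A brief EGTA pretreatment to open the tight junctions helps considerably.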